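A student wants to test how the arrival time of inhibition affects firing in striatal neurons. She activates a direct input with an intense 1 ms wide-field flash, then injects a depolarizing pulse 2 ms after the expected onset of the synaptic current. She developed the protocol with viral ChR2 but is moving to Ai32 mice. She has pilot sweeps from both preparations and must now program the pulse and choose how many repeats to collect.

**When should the pulse come?**
Measure mean onset in the Ai32 pilots and add 2 ms. Reporter responses can start later, so the viral schedule could deliver the pulse too early.

**Will timing scatter require extra repeats?**
Probably not. Intense flashes should make the added delay nearly constant, and SD(L + c) = SD(L) for latency L and fixed delay c. Assuming doubled jitter would waste recording time.

**How can she check?**
She should compare per-cell standard deviations of single-sweep onsets between preparations, because the evidence for similar jitter is limited.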